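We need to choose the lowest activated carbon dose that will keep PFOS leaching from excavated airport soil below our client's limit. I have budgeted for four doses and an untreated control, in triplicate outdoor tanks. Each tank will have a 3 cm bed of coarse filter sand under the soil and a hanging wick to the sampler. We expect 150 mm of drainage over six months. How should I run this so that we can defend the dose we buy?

Leave out the sand and support the soil on fine stainless mesh over perforated plates. Once drained, sand traps PFOS at air-water interfaces, with each centimetre postponing breakthrough by around 65 mm of drainage. Your bed could take nearly 200 mm, making inadequate doses look successful throughout. Aim for under 15 mm, a tenth of your drainage.

That estimate is rough and the mesh design unvalidated, so test the base with PFOS and bromide at rainfall-like unsaturated flow. If any bed remains, extract it afterwards, pore water included, and count its PFOS as leached before choosing.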